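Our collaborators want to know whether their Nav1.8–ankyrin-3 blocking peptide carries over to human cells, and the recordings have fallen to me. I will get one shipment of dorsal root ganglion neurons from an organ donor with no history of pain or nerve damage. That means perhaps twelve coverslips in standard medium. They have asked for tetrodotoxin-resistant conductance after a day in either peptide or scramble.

If I patch these as they come, I could spend the whole shipment on a false negative. Loosening ankyrin's hold lowers conductance in sensitized or injured neurons, and these are presumably neither. After the day of pretreatment, I will put both groups in 250 µM 8-Br-cAMP for 30 minutes at 37°C, one coverslip at a time, and record straight away. I cannot assume human cells follow the limited rodent evidence, so I will leave some of each group unstimulated. Unless cAMP raises conductance in the scramble cells, I will report a negative result as inconclusive.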